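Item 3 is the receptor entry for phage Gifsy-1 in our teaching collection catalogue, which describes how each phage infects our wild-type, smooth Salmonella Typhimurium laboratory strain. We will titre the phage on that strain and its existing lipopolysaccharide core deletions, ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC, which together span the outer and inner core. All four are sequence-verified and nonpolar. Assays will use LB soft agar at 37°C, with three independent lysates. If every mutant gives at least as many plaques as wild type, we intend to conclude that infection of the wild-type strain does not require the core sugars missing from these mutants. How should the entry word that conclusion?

The four mutants differ from wild type in how much core they make, but that is not their only difference. O antigen is ligated to the distal outer core, and even the mildest truncation here, ΔwaaJ, removes its attachment site. Every mutant is therefore rough, whereas the catalogue describes a smooth strain. Agreement across the series cannot expose this problem, because all four share it.

Several other objections carry little weight. Verified, nonpolar deletions make effects on downstream genes unlikely, and three lysates guard against an odd stock. Deep rough mutants have disturbed outer membranes and altered porin levels, which would complicate a fall in titre, but plaques on those lawns still show that infection can proceed without the missing sugars. Rare host-range variants could hardly supply wild-type plaque numbers.

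The loss of O antigen does affect the inference. Long chains can screen outer membrane proteins, including OmpC, the likely receptor for Gifsy-1. On a smooth cell, the phage might need to bind core sugars to work through that layer or stay in position until it reaches the protein. On a rough cell, with the protein exposed, that step could be unnecessary. Each deletion would then remove both the sugars and the reason for needing them, giving equal or higher titres, just as if the core never mattered.

Adding ΔwaaL would isolate the contribution of the core among rough cells, but it too lacks the barrier. Complementation would restore core and O antigen together. Neither settles the wild-type requirement, so the remedy lies in the wording.

If the titres come out as anticipated, write: "Gifsy-1 plates at least as efficiently on ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC as on wild type. The deleted core sugars are dispensable in these mutants, all of which also lack O antigen. Whether infection of the smooth strain requires them is undetermined." I am confident in that narrower claim. A core requirement in smooth cells is an unproven possibility that this panel cannot exclude.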